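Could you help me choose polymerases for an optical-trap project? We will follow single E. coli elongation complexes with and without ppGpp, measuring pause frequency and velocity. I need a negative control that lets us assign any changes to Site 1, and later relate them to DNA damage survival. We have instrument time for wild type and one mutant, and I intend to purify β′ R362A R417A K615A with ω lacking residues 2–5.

Purify β′ K615A I619A D622A Q623A with full-length ω as your control. During elongation this enzyme, KIDQ, neither binds nor responds to ppGpp appreciably. It also suits your later aim, since it leaves cells almost as vulnerable to DNA damage as ppGpp loss does. The allele you named has a much milder survival phenotype and would make the site look less important than it is.

Before booking the trap, compare ppGpp-induced pausing in bulk with wild type and KIDQ on the same template. Wild type should respond, and KIDQ should show little or no change. Require that test, or a direct binding measurement, of any other mutant before treating it as a disabled site or interpreting its weak phenotype.

KIDQ elongates slightly faster than wild type, so give each enzyme its own ppGpp-free baseline. Comparing the two only in the presence of ppGpp would mix that speed difference with the ligand's effect.

Divide your instrument time among four conditions: wild type and KIDQ, each with and without ppGpp.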